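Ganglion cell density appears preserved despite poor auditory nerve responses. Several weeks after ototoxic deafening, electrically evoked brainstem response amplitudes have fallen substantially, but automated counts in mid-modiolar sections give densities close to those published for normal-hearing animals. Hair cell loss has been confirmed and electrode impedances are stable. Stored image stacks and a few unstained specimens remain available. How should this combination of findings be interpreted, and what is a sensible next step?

Treat the preserved density as unconfirmed, because ganglion cell loss is expected by several weeks in guinea pigs and rats, although it is slower in some species. There are three main possibilities:

- The count is inflated by glia, debris or split cells, or isn't comparable with published values because section thickness and counting rules differ. If you use ImageJ's ITCN plug-in, check its threshold, since a missing or zero setting can inflate counts enough to hide substantial loss.
- Neurons survive but respond poorly, owing to shrinkage, demyelination or loss of peripheral processes.
- The electrode has moved, which stable impedances don't exclude.

Start with a blinded manual recount of the stored stacks, including only neurons with a clear nucleus, ideally alongside identically processed controls. If density falls, retune the detector (for ITCN, try the UC Santa Barbara version at threshold 0.1) and recount. If it holds, measure soma area, stain spare specimens for beta-III tubulin and myelin basic protein, and review electrode position.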